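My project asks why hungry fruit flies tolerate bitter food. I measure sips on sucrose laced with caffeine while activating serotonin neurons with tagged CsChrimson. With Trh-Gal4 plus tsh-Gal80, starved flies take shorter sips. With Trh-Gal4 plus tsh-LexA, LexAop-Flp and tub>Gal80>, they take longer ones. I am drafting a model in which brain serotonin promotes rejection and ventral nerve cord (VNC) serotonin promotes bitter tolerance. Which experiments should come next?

Check the anatomy before dividing the model that way. Your second genotype can retain brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. Judging by position, the SEL cells may be sugar-responsive, and your mixture contains sugar. Opposite results do not rule them out, because a small brain subset can act against the whole population.

First, image the effector with a serotonin co-stain in several flies of each genotype. Count SEL and PLP cells, which the two lines may share.

Next, repeat the assay with plain sucrose alongside the mixture, in fed and starved flies. Use contact-triggered light, unlit siblings and illuminated genetic controls.

Then activate SEL cells with a selective driver, or remove the remaining brain expression and retest. A VNC claim requires longer sips in flies whose brains are verifiably unlabeled.

Until then, assign the effect to VNC, SEL and PLP neurons together. The evidence behind this caution is limited to males eating sucrose, so your own tests must establish what each group does with bitter food.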